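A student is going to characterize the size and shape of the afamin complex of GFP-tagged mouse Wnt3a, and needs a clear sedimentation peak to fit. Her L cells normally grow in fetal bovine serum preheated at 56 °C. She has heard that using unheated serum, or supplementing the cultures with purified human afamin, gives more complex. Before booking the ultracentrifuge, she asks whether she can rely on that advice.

**1. Is the remedy sure to give her more complex?**

Yes. For this protein and these cells, either measure works. Heated serum provides too little functional afamin, and both options increase the supply during culture. She should use unheated serum, or titrate the purified protein into the growth medium.

**2. Will she then have a single species to fit?**

No. With unheated serum, only around a third of the fluorescence belongs to the complex. Around half belongs to high-molecular-weight assemblies, which retain signaling activity and do not indicate a spoiled sample. An average over the whole distribution would overstate the complex's sedimentation coefficient.

**3. How should she obtain the value she needs?**

She should condition FluoroBrite DMEM containing 8% unheated serum and spin it, unconcentrated and detergent-free, at 42,000 rpm and 20 °C with fluorescence detection. She then fits c(s) and corrects to water at 20 °C using measured viscosity and density. Setting aside the 4.2 S background seen in nonexpressing-cell medium and the assemblies from about 9.6 S upward, she should base her analysis on the peak near 7.0 S.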